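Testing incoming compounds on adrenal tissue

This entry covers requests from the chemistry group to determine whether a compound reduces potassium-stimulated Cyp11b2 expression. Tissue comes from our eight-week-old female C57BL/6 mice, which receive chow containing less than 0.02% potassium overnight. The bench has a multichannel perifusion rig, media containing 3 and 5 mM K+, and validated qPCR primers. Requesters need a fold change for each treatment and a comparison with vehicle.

This assay can fail with male mouse fragments, which appear, on limited evidence, not to induce Cyp11b2 at this stimulus. Our animals are females, whose transcript should roughly double, so follow the standard procedure unchanged.

1. Assign about six mice each to vehicle, test compound and 10 nM tacrolimus. Tacrolimus should abolish induction, showing that the run can detect inhibition.
2. Confirm that the overnight diet was given. Its necessity has not been tested, but consistent feeding keeps runs comparable.
3. Collect both adrenals, trim away the fat and cut each into quarters so that medium reaches the tissue. Keep the glands separate, because one will serve as that animal's baseline.
4. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min to maintain oxygenation and pH. Allow 30 minutes at 3 mM K+ for recovery from dissection.
5. Apply the assigned treatment to both glands for 60 minutes, giving it time to act before stimulation.
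6. Switch all pieces of one gland to 5 mM K+ for 90 minutes and leave its partner at 3 mM. Continue treatment in both, so that only potassium differs.
7. Extract RNA and measure Cyp11b2 and the reference gene by RT-qPCR. Subtract the reference Ct from the target Ct to obtain ΔCt, which corrects for input.
8. Calculate ΔΔCt as stimulated ΔCt minus control ΔCt, and fold change as 2^(−ΔΔCt). Record one value per mouse, since pieces from one animal are not independent.
9. Check that vehicle ΔΔCt averages about −1, because inhibition is interpretable only when induction occurred. Then compare compound and vehicle ΔΔCt values, and report the difference with its confidence interval.
10. Size any follow-up at roughly 16s²/d² mice per group, where s is the vehicle standard deviation and d is the difference sought, both in cycles. This gives about 80% power.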